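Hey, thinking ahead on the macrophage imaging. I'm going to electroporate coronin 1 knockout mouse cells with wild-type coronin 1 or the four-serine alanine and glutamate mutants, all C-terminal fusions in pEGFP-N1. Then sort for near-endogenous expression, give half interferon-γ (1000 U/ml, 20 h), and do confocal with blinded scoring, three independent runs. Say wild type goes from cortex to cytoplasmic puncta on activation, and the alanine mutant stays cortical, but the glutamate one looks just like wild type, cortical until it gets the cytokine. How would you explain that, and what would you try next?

My first thought is that glutamate might be a poor phosphate mimic. But if it simply removed the sites, I'd expect it to stay cortical like alanine. It moves, and it cannot be phosphorylated at those four positions, so the cytokine must be changing something else.

If that reasoning proved wrong despite good controls, what would I have missed? Every construct carries EGFP, next to the coiled coil that trimerises coronin 1, so comparing them cannot expose a shared tag effect. Still, the wild-type fusion reaches the cortex and leaves on cue. The tag would have to block only the glutamate mutant's spontaneous release while sparing its induced release, which seems unlikely.

The less visible weakness is the alanine mutant, since four substitutions could disturb a binding surface regardless of phosphorylation. Normal expression and cortical targeting argue against gross misfolding, and tolerance of glutamate at the same positions favours a role for charge. I'd keep that as a secondary possibility.

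So my reading is that phosphorylation at one or more of these serines is probably necessary but not sufficient. Glutamate supplies the permissive charge, and interferon-γ supplies a second input, perhaps an induced partner, another modification, or the macropinocytic membrane traffic that carries coronin inward. Next I'd add a PKC inhibitor during activation. If wild type stays cortical while the glutamate mutant moves, the mimic bypasses the kinase and the second input is independent of it. If both stay, PKC probably has another relevant target. I'd pair that with a short phorbol ester pulse and a time course with fluorescent dextran to identify the puncta. Then I'd use Phos-tag gels to look for additional phosphorylation, and GFP pull-downs with and without cytokine to find partners that bind activated wild type and the glutamate mutant but not the alanine mutant.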